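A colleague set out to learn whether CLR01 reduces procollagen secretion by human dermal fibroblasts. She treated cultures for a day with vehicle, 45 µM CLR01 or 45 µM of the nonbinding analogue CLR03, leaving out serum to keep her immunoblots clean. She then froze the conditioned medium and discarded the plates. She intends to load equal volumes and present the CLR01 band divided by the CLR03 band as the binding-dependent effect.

The detail that matters is 45 µM CLR03 on fibroblasts without serum. In foreskin fibroblasts, this control can impair viability within a day once it exceeds 16.7 µM, although CLR01 is tolerated at 50 µM. The evidence is limited, so she needs to check her own cells.

Fewer healthy cells secrete less procollagen, shrinking her denominator. If CLR01 truly halved secretion and CLR03 removed a quarter of the cells, the ratio would be 0.5/0.75, suggesting inhibition of only a third.

She should titrate both compounds under her collection conditions, sampling several doses from 15 to 50 µM, and cap each where MTT and nuclear counts still reach 90% of vehicle. She should then repeat the collection at equal, mutually tolerated doses, probably 5 and 15 µM, confirming that CLR03 leaves both cell number and band intensity unchanged. Adjusting the loading would not correct secretion altered by stress.

The 45 µM CLR01 treatment belongs in a comparison with vehicle, supported by parallel viability measurements. An effect found only there leaves the role of binding untested.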